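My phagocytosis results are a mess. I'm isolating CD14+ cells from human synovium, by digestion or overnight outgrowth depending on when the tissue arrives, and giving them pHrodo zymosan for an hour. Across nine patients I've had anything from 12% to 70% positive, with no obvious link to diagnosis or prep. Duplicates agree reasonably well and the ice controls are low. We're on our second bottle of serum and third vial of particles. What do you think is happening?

My best bet is that your CD14+ fraction contains a different mix of cells each time. Good duplicates and low ice controls suggest the readout works, and put the variation between preps or days. With nine patients, two methods and changing reagents, a real effect of any one could easily be hidden.

First, plot the results by date, marking serum bottle, particle vial and prep, then against viability and time from surgery. A step at a changeover would move that reagent to the top of this list.

1. Cell composition and health may vary. Synovial CD14+ cells include resident macrophages and recent monocytes, and bead preps carry over fibroblasts and dead cells. Gate on live CD45+ CD14+ singlets, and add CD206 and MerTK to compare uptake within subsets. Use one method, ideally digestion, since outgrowth selects cells and adds a night in culture. Late tissue can wait overnight in cold medium, once you've checked that on a split sample.
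2. The particle dose may vary. Zymosan clumps and settles, and low yields change the ratio. Count viable cells, fix cell number and volume, and vortex and briefly sonicate the particles. Titrate around 5 to 10 per cell, choosing a dose below saturation.
3. Opsonisation may differ. Complement strongly boosts zymosan uptake, so serum lot, heat inactivation and storage all matter. Use single-use aliquots of one lot, treated identically.

To tell these apart, freeze aliquots of one donor's blood monocytes. Test whatever old and new reagents you still have on them side by side, then include an aliquot in every run. If that control swings with the patients, the problem is technical. If it holds steady, the variation lies in the tissue or its preparation.

Report the median fluorescence of positive cells as well as the percentage. If the spread survives all this, it's probably real patient variation, and I'd treat these nine as a pilot for sizing the study.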